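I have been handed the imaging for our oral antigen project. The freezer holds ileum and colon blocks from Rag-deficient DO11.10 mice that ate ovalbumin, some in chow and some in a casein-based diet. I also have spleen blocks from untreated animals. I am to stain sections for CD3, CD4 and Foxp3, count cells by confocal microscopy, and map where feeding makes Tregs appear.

To say that cells appeared, I need to know what was there without ovalbumin, and spleen sections cannot show me that. This strain can have a greater Foxp3+ share of intestinal CD4+ T cells than wild type while its thymus has essentially none and its spleen very few. A microscope will pick up those cells just as a cytometer would.

My first request is therefore untreated ileum and colon from both diets, plus thymus and wild-type reference tissue. Casein diet lowers the background but leaves some, so a shared control would confuse diet with antigen. Other groups do not consistently see this population, and I need to find out whether we do.

I will score epithelium and lamina propria separately, recording Foxp3+ percentage and cells per square millimeter. Each map will show fed minus untreated values for the same site and diet.

Would a Helios channel spare me the extra mice? It would not, since background cells can resemble thymic Tregs by Helios, Neuropilin-1 and even DNA demethylation. I will label any increase as accumulation, because these images cannot separate conversion from expansion.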